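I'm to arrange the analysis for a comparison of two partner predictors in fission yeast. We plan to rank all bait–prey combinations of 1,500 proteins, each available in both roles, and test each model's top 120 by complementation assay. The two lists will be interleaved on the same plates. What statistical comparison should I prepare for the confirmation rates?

Plate effects are the obvious worry, but interleaving exposes both lists to them equally.

What bothers me is that each rate averages over whatever mixture of cases its model chooses. If one kind succeeds more readily, the mixture itself earns points, which get mistaken for ability. In learning experiments, people who cling to a formerly rewarded option get scored as explorers, because habit and exploration produce the same choice.

Here a model could collect points by making bait and prey the same protein. Self-interactions are much denser than others in human two-hybrid maps. That's only a suspicion for this yeast and assay, but it could give me a convincing P value for a model that finds almost no partners.

I'll check by comparing the known positive rates on and off the diagonal, and counting self-pairs in both lists. Before cloning starts, I'll request new top 120s with the diagonal and training pairs masked, keeping self-pairs as a separate test. For each pair type, I'll report positives over positives plus negatives, with confidence intervals and failed tests listed apart. Only the comparison among different proteins will decide the better partner finder.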